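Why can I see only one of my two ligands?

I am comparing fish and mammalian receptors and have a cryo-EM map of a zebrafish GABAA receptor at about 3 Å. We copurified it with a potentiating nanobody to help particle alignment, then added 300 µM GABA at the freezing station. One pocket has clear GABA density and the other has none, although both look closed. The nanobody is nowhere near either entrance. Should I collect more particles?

Maps like this can arise when a lid closes before its ligand arrives. Your nanobody favors the agonist-bound conformation and had the whole purification to impose it. A small, distant contact can apparently tip a β subunit enough to shut its loop C, leaving GABA free to enter only the other pocket. More particles would not fix that.

Trace the entire footprint, including glancing contacts. If it includes the β subunit whose loop C covers the blank site, the pattern fits. Refine in C1, set the threshold so that the visible GABA is strong, and check that side chains are equally sharp in both pockets. Leave the unsupported ligand out of your model.

The most useful next dataset is one where the receptor gets GABA before it ever sees nanobody, with GABA kept present afterward. If the second ligand appears, that supports kinetic exclusion. If it stays missing, consider competition, negative cooperativity or weak local resolution.

This mechanism has little direct evidence behind it so far, and a blank site may still have low occupancy, so report it as having no detectable density.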